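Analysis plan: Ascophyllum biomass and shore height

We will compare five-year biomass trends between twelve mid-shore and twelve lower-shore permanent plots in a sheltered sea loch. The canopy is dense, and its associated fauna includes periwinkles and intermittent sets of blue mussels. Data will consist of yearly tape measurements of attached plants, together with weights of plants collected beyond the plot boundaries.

Every census will record length and circumference 2–3 cm above the holdfast for plants over 10 cm. Length × maximum circumference² fits harvested plants better, but field experience suggests that mussels enlarge that girth and make heavily fouled shoots liable to break during separation, potentially distorting trends. Maximum girth will be added only where shoots part safely. We accept the basal predictor's weaker fit and unquantified error reduction because it needs little handling. We will regress log cleaned mass on log(length × basal circumference) and compare shore heights using bias-corrected, back-transformed totals per square metre.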